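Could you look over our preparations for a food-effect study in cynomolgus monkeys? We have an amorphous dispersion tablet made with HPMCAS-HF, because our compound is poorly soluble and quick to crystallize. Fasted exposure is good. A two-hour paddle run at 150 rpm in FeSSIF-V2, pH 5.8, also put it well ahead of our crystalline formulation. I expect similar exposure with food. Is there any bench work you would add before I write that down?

Yes, and the most important addition is more acidic fed medium. After feeding, these animals have an intestinal pH of approximately 5–6. Your polymer can release well at 5.8 but stay largely undissolved at 5.5, letting the compound crystallize in place.

1. Make otherwise identical FeSSIF-V2 batches at pH 5.0, 5.5, 5.8 and 6.0, plus FaSSIF. Determine crystalline solubility, Cs, in each.
2. Run both formulations in triplicate for five hours, loaded to at least twice Cs. Slow the paddles to 75 rpm, because 150 can hide gelling.
3. Separately, soak tablets in gastric medium for an hour before transferring them.
4. Check the remaining solids by powder diffraction.

If dissolved drug stays around or below Cs at 5.0–5.5 and the crystalline formulation shows no pH dependence, write that food may cut AUC and Cmax and make Tmax much later and less consistent. Crystalline residue strengthens that forecast. Please don't discard those runs as artifacts.

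The screen has little validation and cannot size the effect. Include both formulations in your crossover, sampling to 48 hours with several points between 8 and 24.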